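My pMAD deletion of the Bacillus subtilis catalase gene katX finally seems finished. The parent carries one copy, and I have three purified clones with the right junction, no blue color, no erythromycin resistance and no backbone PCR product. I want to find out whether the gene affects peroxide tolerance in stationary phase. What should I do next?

None of your primers looks inside the sequence you removed. Even a single-copy gene can gain a copy elsewhere during pMAD construction, escaping your checks and possibly hiding peroxide sensitivity. The frequency is unknown, so test each clone first.

Choose two primers entirely within the deleted part of katX, avoiding similarity to other catalases. The parent should amplify, water should not, and each clone's DNA should amplify an unrelated gene. Restreak katX-positive clones, retest fresh DNA and discard those still positive. Measure tolerance only in clones lacking the internal product.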